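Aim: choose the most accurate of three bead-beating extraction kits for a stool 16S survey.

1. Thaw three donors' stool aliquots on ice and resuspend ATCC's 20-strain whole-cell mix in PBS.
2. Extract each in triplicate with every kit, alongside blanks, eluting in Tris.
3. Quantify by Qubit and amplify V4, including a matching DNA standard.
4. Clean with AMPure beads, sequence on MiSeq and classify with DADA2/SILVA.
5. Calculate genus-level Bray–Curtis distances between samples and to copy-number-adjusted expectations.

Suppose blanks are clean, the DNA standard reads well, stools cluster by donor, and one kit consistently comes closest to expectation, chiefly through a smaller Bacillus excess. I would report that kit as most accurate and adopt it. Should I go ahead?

Each of your controls answers a useful but limited question. Clean blanks make reagent contamination an unlikely source of Bacillus. The DNA standard largely clears primers, cleanup and classification, and your expectations already allow for 16S copies per genome. Clustering by donor shows that kit effects are smaller than differences between people, though it cannot rank the kits.

None of these establishes that the whole-cell mix contains genomes in its nominal proportions. Cell counts need not equal genome counts, and Bacillus can form chains or carry several chromosome equivalents per cell. Its apparent excess could therefore be DNA that is really in the vial. The DNA standard cannot reveal this because it is blended separately from purified material.

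The direction of the result adds to that concern. Bacillus is Gram-positive and may include resistant spores, so a kit that lyses less effectively could recover less of it and land closer to expectation through two errors canceling. That kit might then underrepresent tough organisms in stool. The favorable explanation is also possible, since better recovery of other taxa would shrink the Bacillus share. Relative abundances and a single Bray–Curtis distance cannot separate these cases, and total Qubit yield does not say whose DNA was recovered.

I would hold off on naming a winner and make two checks with material you already have. First, remove Bacillus, renormalize and repeat the ranking, looking at whether tough genera such as Bifidobacterium, Enterococcus and Staphylococcus are well recovered. Second, measure absolute Bacillus copies per unit input in the mock eluates by qPCR or digital PCR. Adopt the kit if it remains at least as good on the other genera and its advantage does not come from losing Bacillus DNA. I am fairly confident the present result cannot support calling it most accurate, although it may still prove the best choice.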